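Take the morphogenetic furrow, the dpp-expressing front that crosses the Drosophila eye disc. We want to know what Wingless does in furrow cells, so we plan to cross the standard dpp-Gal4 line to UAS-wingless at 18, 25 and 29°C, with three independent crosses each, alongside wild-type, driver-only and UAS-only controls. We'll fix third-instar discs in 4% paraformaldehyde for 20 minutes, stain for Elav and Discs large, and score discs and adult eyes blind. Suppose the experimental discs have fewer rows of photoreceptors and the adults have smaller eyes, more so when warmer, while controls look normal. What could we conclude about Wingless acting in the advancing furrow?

Elav rows record how much retina has differentiated, which depends on whether and when the furrow started as well as how fast it moved. Adult eye size also reflects growth and survival. Neither readout shows where Wingless acted, so the interpretation depends on where the driver is active.

The standard dpp-Gal4 line carries a disc enhancer fragment and does not reproduce the whole endogenous dpp pattern. In the eye disc it is active mainly along the posterior and lateral margins, beginning before differentiation, and does not appreciably travel with the furrow. The cross would therefore supply Wingless early to the very place where the furrow must start. Wingless there inhibits initiation and favours head cuticle over retina, which can easily account for a severe loss of eye tissue. Secreted Wingless might also reach nearby furrow cells, but that contribution could not be separated from the earlier damage.

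If advancing furrow cells were completely indifferent to Wingless, delayed or partly blocked initiation would still give fewer rows and smaller eyes. Warmth would still worsen the phenotype because Gal4 becomes more active, and all three controls would still look normal because none has the driven marginal expression.

The result would thus show that ectopic Wingless in this driver's domain impairs eye development, most likely by blocking initiation at the margin. It would not establish an action in the advancing furrow. Crossing the driver to UAS-nuclear GFP and staining for Wingless in early and late discs would confirm the source. To test progression, Wingless should be induced after the furrow has started, for example in timed flip-out clones, scoring interior clones in its path for local delay against neighbouring tissue. Clones expressing activated Armadillo would test whether the response is cell-autonomous.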